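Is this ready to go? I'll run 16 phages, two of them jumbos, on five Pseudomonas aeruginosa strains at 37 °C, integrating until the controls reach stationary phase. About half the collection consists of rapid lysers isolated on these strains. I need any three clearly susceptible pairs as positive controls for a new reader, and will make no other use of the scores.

You are giving candidates of unequal speed one early deadline, which tends to turn delays into negatives. Aged rat brain slices, for example, seem deficient at weakening their synapses if tested a few hours too soon. Your jumbos could suffer likewise, since some lyse only after the control plateaus. To measure host range, you would integrate over 24 hours and report speed separately.

But a missed pair matters only if something rests on the negatives. You need just three positives, have plenty of rapid candidates, and will conclude nothing about the rest. Run it with the stationary-phase cutoff and take three clear hits.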